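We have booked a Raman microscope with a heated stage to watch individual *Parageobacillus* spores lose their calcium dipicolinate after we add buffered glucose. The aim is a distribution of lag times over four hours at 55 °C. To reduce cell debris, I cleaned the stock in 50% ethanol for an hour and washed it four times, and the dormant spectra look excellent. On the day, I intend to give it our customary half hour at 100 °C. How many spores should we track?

Your number of usable lag times will depend most on dropping that half hour of heating. The ethanol has activated this stock already. Heat is a substitute for it, and applying heat afterwards can almost shut down the glucose response. You might follow a hundred spores and capture five events at most, which would say little about the population.

Before your booking, run a cheap endpoint check, since the effect is known from only a handful of strains. Take three independent water-washed crops and make four aliquots of each: one left alone, one given ethanol, one heated, and one given ethanol and then heat. Hold them at 55 °C with or without 100 mM glucose. By phase contrast, find the fraction p that are dark or grey among 100–150 spores at four hours, checking against time zero.

Take a responsive, singly activated preparation to the Raman instrument. Your present stock qualifies if it responds without boiling. To collect about k lag times, track roughly k/p spores, and also report how many never release their dipicolinate.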